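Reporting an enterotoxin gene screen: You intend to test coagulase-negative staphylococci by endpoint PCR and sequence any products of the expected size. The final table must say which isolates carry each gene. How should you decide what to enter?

Check quantity, especially for faint bands. Correct products can arise from a thousandth to a millionth or less of a carrier's template, and five single-colony passages do not always remove it.

Run target and single-copy tufA qPCRs in duplicate, using 100 ng of DNA, beside a verified carrier. Confirm that negatives are clean and tufA is normal. After normalizing to tufA, reject targets that are undetectable or lag the carrier by about ten cycles or more. Retest intermediate isolates from several colonies. Enter "carrier" only for abundance near or above the reference, or a gene found in the genome sequence.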